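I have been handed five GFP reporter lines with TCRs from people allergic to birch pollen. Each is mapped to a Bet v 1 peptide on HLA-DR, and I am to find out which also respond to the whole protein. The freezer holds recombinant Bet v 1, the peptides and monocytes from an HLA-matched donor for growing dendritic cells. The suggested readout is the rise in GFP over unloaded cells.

Can I trust unloaded cells as my background? That becomes doubtful when presenters make the antigen themselves, as with a ubiquitous self protein. They may then activate a reporter before I add anything, flattening its fold change. In that case I would need HLA blockade and an isotype on unloaded wells, plus quieter presenters such as monocytes.

Bet v 1 is a plant protein, though, and human dendritic cells have no gene for it. My unloaded wells lack the antigen, so the suggested comparison is right.

I will load the dendritic cells with a protein titration during overnight LPS maturation, then culture 50,000 with 50,000 reporters overnight. My controls will be reporter alone, unloaded cells, cognate peptide and an irrelevant TCR. Blocking HLA-DR in loaded wells, alongside an isotype, will confirm restriction.

I will count a rise over unloaded cells as positive when it exceeds replicate variation and any shift in the irrelevant TCR. If a line responds only to peptide while the protein activates other lines, I will record its epitope as probably poorly processed.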